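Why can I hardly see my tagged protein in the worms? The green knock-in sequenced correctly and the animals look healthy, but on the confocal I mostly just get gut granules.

Most likely your protein is simply scarce, as many are at endogenous levels, and gut autofluorescence is drowning it out. Image untagged N2 beside the knock-in at identical settings, since anything present in both is background.

Excite at 488 nm, narrow the detection to about 500 to 530 nm, open the pinhole to 1.5 to 2 Airy units and average four to eight scans, letting the granules saturate. Use well-fed larvae or young adults, as autofluorescence rises with age. A second channel excited at 405 nm helps identify granules, which generally appear in both. If your protein is in the intestine, try spectral unmixing or a glo-1 mutant background, which lacks the granules.

If the strains still look identical, you may be looking at the wrong stage or tissue. Check WormBase expression data, and confirm that your tagged exon is in the main isoforms. Otherwise, the protein may turn over before the fluorophore matures, or be secreted into compartments where it fluoresces poorly.

A western against the tag is the best next check. A full-length band points to an imaging or maturation problem, while no band suggests very low abundance or an unstable fusion, which healthy worms don't exclude. Immunostaining for the tag can rescue a weak signal. For live imaging, fall back on tagging the other end or using tandem split GFP.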